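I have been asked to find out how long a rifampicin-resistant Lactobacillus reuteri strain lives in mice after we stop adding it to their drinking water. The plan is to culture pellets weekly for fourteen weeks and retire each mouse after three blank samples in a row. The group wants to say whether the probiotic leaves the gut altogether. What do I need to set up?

Keep every mouse through week fourteen, and culture the gut itself at the end. Retiring the blank ones would discard the animals I most need to examine. Derivatives of one Klebsiella pneumoniae strain can remain inside streptomycin-pretreated male mice two to three months after feces turn negative. I don't know whether our Lactobacillus does that, so I will check.

On the last day I will take a fresh pellet, then collect proximal intestine, ileum, cecum and colon contents into separate weighed tubes. Everything gets diluted and plated on the same MRS agar with rifampicin. I need undosed mice as negative controls, recently dosed mice that are still shedding as positive controls, and a strain-specific PCR to confirm colonies.

For each segment I will record CFU per gram, the detection limit and the fraction of mice positive. Growth from segments alone means carriage without detectable shedding. If nothing grows, I can write only "undetected at these sites and limits." Weekly pellets will give me shedding duration, and I will base the persistence claim on the segments.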